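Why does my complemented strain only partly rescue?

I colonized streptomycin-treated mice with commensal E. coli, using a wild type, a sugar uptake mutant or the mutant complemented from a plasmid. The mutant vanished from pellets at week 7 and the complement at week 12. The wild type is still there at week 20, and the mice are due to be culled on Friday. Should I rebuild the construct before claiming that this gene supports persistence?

Hold off on cloning and use Friday to look inside the mice. So far you have partial rescue of shedding. A complement that has dropped out of feces can still match the wild type in the gut, and your mutant may survive in certain regions too.

Take a last pellet from every mouse, especially the negative ones. Collect proximal small intestinal, ileal, cecal and colonic contents into separate weighed tubes without carryover. Reweigh, homogenize, dilute and spread on the selective agar you used for pellets. CFU/g equals colonies × dilution factor × suspension volume ÷ (plated volume × sample mass), and a single colony defines each detection limit.

Report loads and positive fractions by segment, comparing strains with Kruskal–Wallis and Dunn's tests. Then give separate verdicts on rescue of shedding duration, internal load and distribution. A nonsignificant difference does not establish equivalence.

Verify colonies from pellet-negative mice. If your selection relies on the plasmid, also plate for a chromosomal marker to catch plasmid loss. Evidence for this mismatch is limited, so let your own paired counts decide.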